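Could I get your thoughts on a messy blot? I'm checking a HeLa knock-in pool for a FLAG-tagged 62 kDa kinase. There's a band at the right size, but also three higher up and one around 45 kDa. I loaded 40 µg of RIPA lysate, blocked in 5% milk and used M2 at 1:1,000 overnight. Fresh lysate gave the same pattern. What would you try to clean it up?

Most likely M2 is recognising endogenous proteins. Run parental HeLa beside your pool, with a secondary-only strip.

1. Bands shared with parental cells are background. Try 20 µg lysate, M2 at 1:3,000 and four 10-minute TBST washes. Dilute or replace the secondary if it gives bands alone.
2. A pool-specific band around 160 to 190 kDa could be FLAG-Cas9, which pX330, pX458 and pX459 encode. Check your map and probe for Cas9, then passage further or pick negative clones.
3. Other pool-specific bands could be modified kinase, a shorter isoform or misintegrated donor. Kinase siRNA should deplete genuine forms, including your 62 kDa band, while cloning removes stray integrants.

If background persists, try a rabbit anti-FLAG, or enrich on FLAG beads and elute with peptide.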